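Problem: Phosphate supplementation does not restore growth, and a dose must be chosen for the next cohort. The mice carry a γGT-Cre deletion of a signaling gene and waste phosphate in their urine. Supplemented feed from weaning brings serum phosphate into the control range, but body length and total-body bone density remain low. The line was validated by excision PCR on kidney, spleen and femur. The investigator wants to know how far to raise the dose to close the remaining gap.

Action: Hold the dose until you know whether phosphate can close that gap. γGT-Cre can delete in the spine even when the femur is negative. Vertebrae that formed wedged or fused will stay malformed at any dose, so titrating to body length risks phosphate overload.

Radiograph treated and untreated mice of both genotypes, whatever their outward appearance, and record vertebral defects. Check newborns for curled tails, since focal defects present at birth point toward development. Run excision PCR on lumbosacral spine from several mutants, with kidney as the positive control and muscle as a screen for germline deletion. Then reanalyze the existing scans with limbs and spine as separate regions.

If the spine shows excision or malformations, drop body length and total-body density as dosing targets. Choose the dose from the length and density of excision-negative limb bones, together with phosphate, calcium and parathyroid hormone. Recovered limbs argue against an increase, whereas a persistent limb deficit may reflect systemic disease that remains uncorrected.

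How often this affects other floxed genes is unknown. If both spinal checks are clear, resume ordinary dose finding.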